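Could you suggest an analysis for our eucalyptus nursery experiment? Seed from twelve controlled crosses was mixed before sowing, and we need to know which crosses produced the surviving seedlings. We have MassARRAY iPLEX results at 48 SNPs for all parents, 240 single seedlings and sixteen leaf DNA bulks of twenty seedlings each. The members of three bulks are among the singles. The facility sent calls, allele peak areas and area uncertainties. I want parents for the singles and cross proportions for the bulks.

Take the reported uncertainty off every peak area before forming proportions, and calibrate the bulks against all three genotype means.

Raw areas often credit homozygotes with a little of the allele they lack, especially distorting weak reactions. The subtraction can remove much of that spread and leaves heterozygotes almost where they were. Even then, homozygotes may centre far from 0 and 1, so an adjustment based solely on heterozygotes would make a fixed bulk look polymorphic.

**Prepare the signals.** In singles and bulks, let x be A's area minus its uncertainty and y be the equivalent for B. Drop assays with x + y below roughly 3, tuning this on uncalled assays without discarding strong ones. Replace surviving negatives with zero and calculate p = atan2(y, x)/(π/2), using radians.

**Describe the clusters.** At each SNP, estimate each genotype's mean m and standard deviation s from all called individuals. Graph sqrt(x² + y²) against p before and after subtracting. Look for narrower homozygote clusters, because clean panels may gain little and better downstream accuracy has not been demonstrated.

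**Assign the seedlings.** Normalise the three normal densities at each individual's p into genotype probabilities for parentage. Run it again with a 1% error rate, since a single discordant SNP can otherwise decide the cross. Neither version is known to be superior, though heterozygotes that lose a peak call for the error allowance.

**Calibrate the bulks.** Below m_AB, frequency is 0.5(p − m_AA)/(m_AB − m_AA). Above it, use 0.5 + 0.5(p − m_AB)/(m_BB − m_AB). Restrict results to between 0 and 1. Check the three bulks with known members, watching for rare alleles lost through subtraction.

**Estimate the proportions.** Regress bulk frequencies on midparent frequencies by nonnegative least squares, then scale the coefficients to sum to one. Weight each SNP by (m₁ − m₂)²/(s₁²/n₁ + s₂²/n₂) for the two clusters bracketing the bulk, where n counts individuals. Your panel will resolve twelve crosses only approximately.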